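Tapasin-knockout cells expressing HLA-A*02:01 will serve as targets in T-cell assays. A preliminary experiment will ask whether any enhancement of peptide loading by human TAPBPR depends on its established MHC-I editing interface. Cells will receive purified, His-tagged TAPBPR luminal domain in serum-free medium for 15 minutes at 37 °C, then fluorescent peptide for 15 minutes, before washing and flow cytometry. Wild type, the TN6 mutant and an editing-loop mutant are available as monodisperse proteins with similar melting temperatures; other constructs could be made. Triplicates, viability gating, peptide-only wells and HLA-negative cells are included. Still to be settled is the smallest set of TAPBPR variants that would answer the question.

The question requires a comparison between active TAPBPR and a folded counterpart that cannot engage MHC-I through the established interface. TN6 carries substitutions on that binding surface which disrupt both association and peptide editing. HLA-A*02:01 is a favoured TAPBPR partner, so wild type should give a clear signal against which to judge the mutant.

An inactive mutant could mislead if it were simply damaged protein. Monodispersity and similar melting temperatures make that unlikely over thirty minutes at 37 °C. The shared His tag and scaffold also mean that TN6, at the same concentration, controls for tag effects and for added protein acting as a peptide carrier in serum-free medium. An untagged construct or unrelated protein would contribute little.

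Tapasin loss could matter more, because it leaves surface HLA-A2 carrying weakly bound peptides that exchange without a catalyst. This may raise the background and narrow the enhancement, but the peptide-only wells measure it directly, and further variants would not widen the window. Fluorescence from pinocytosis, membrane sticking or dead cells is addressed by the HLA-negative cells and viability gating. Any endogenous TAPBPR is common to all wells of the target line.

The editing-loop mutant is the strongest candidate for a third protein. However, loop alterations can leave MHC-I binding intact while reducing exchange to a degree that depends on the peptide and the substitution. Retained activity would therefore not argue against interface dependence, while reduced activity would address how editing proceeds after binding. Neither outcome would change the interpretation of TN6, and that finer mechanistic question lies outside this preliminary experiment.

The set will therefore be wild type and TN6 at matched concentrations, with the controls already listed and no new constructs. Enhancement by wild type that falls to about the peptide-only level with TN6 will be read as dependence on the established interface. That outcome is likely, and confidence that this pair is sufficient is high.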